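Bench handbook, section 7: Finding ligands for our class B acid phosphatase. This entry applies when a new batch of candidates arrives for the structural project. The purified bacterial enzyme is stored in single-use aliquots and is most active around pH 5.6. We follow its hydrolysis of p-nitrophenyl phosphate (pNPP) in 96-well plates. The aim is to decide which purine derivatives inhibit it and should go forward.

1. Prepare both 50 mM sodium acetate, pH 5.6, and Tris, pH 8, with 100 mM NaCl, 1 mM MgCl₂ and 0.01% Triton X-100. Acid alone can understate inhibition or even show an inhibitor as a stimulator.

2. Establish linear rates, starting with 15 nM enzyme and 1 mM pNPP. Extend slow incubations, because the slower condition may reveal more inhibition.

3. Test every candidate at 100 µM in both buffers. Reversal is sparsely documented, so you cannot predict which compounds need both.

4. Stop 60 µL in 100 µL of 3 M NaOH and read at 405 nm, because unquenched colour depends on pH.

5. Subtract enzyme-free blanks and divide by the same-pH vehicle rate, so that slow turnover is not mistaken for inhibition.

6. Advance compounds that reproducibly inhibit beyond control scatter at either pH. Never average, because opposite effects cancel.

7. Confirm with substrate and inhibitor series at the inhibitory pH, measure Km at each pH, and try a second buffer. Km shifts and buffer effects can both change apparent potency.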